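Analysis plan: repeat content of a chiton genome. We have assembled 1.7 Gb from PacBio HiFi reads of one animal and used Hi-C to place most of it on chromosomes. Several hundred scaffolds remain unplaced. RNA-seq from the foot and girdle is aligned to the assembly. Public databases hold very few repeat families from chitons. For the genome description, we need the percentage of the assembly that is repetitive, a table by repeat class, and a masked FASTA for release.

The total will combine a library search with a dedicated tandem search. RepeatModeler targets interspersed elements, and RepeatMasker's built-in tandem search targets short units, so long satellite arrays can escape both. The omission can reach tens of percentage points while leaving a believable total. Evidence on how often this happens is thin, so we will measure it here and apply no correction factor.

1. We will run RepeatModeler with LTR discovery, add curated mollusc families from Dfam, and run RepeatMasker.

2. In a working copy, we will replace interspersed repeats with Ns so that they are not counted again.

3. We will run standalone Tandem Repeats Finder on that copy, in parallel by scaffold, with `2 7 7 80 10 50 500 -d -h -l 10`. On one chromosome we will raise the maximum period from 500 to 2000, adopting the change if coverage grows appreciably.

4. Hits will be converted to zero-based BED and merged, since one array is often reported at several periods. Repeat content is the length of the union of tandem and RepeatMasker intervals divided by assembly length. The additional tandem bases will have their own table row.

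5. The release FASTA will be the original assembly masked with that union using `bedtools maskfasta -soft`.

6. We will run HiTE independently and report each class as a range, because pipelines can agree on the interspersed total yet divide it very differently. Best-guess labels for unknown families will be marked provisional.

7. We will examine self dot plots of unmasked sequence for leftover periodicity, plot tandem and interspersed density separately along chromosomes, and confirm that the added mask largely spares coding exons supported by our RNA-seq.

8. Unplaced scaffolds will be summarized separately, as they may be mostly repeats. Long ones with almost no repeats will be checked for bacterial origin before entering the denominator.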